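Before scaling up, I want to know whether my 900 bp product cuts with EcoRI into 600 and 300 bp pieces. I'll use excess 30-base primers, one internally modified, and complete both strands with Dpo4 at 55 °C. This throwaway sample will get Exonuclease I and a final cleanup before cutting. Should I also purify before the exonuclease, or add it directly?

You needn't fear the exonuclease eating your product, since both strands will be complete.

Direct addition does leave an earlier reaction running, and continued reactions generate extra species. Specifically, Dpo4 can turn spare primers into dimers at 37 °C, and Exonuclease I won't clear them. But dimers of your primers would be under 60 bp. They can neither mimic nor hide bands at 300, 600 or 900 bp, so your answer stands either way.

Add the enzyme directly, using 0.5 µl of Thermolabile Exonuclease I per 100 µl for 4 minutes at 37 °C. Heat for 1 minute at 80 °C, do your final cleanup, and run cut and uncut portions side by side.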